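When an in-frame deletion fails upstream of essential genes

In bacterial operons, the usual way to avoid polar effects is an unmarked in-frame deletion, and failure to recover one is often read as evidence that the gene is essential. That inference is unsafe: a dispensable gene can resist in-frame deletion. In Pseudomonas aeruginosa, lbcA lies upstream of the essential genes lolB and ipk, and cells with lbcA replaced by the aacC1 gentamicin cassette are viable. Allelic exchange yields this replacement only in the operon's direction and does not yield the in-frame deletion, a contrast that rests on bench experience rather than counted attempts.

At such a locus, check the design before judging the gene. Resolve in-frame and co-oriented cassette integrants in parallel without gentamicin, and screen about 50 segregants of each by PCR. If in-frame mutants appear, check downstream expression and use them.

Otherwise, the first thing to try is a retained, co-oriented cassette. Place aacC1 between flanks of about 0.5 kb in a sacB exchange vector, isolate integrants, and counterselect on LB agar with 10% sucrose. Confirm loss of the vector marker and verify the replacement by colony PCR. Reasonable but untested precautions are to use a cassette with its own promoter and no terminator, keep gentamicin present during this counterselection, avoid later excision, and measure downstream transcripts. Complement with the target gene alone before attributing any phenotype to it.

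One possible explanation is that the deletion lowers lolB-ipk expression, since coding regions can contain internal promoters, while the cassette's promoter sustains it. Alternatively, the unmarked mutant may be viable but rare and easily missed without selection, while the reversed cassette fails through ordinary polarity. The co-oriented cassette makes sense under either explanation.

The pattern is known for one locus in strain PAK, with one cassette and pEX18Ap exchange. Unmarked deletions work at other P. aeruginosa loci, including mepM and ctpA. For other strains, P. putida, and other operons with essential downstream genes, treat this failure as a possibility to plan for.

Keep in-frame deletion as the default at ordinary loci. Upstream of essential genes, build a co-oriented cassette replacement alongside it, and screen both before drawing conclusions about essentiality.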